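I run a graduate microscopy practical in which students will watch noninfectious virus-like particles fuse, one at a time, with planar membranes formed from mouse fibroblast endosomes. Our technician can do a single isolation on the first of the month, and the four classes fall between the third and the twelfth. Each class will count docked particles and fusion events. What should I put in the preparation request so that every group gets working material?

Write, "Keep at 4 °C. Do not freeze." Otherwise your technician may reasonably bank aliquots at −80 °C, after which the endosomes can produce irregular membranes with normal binding and no fusion. Your students would watch spots that just sit there. Refrigeration gives you up to two weeks, at the cost of about 25% of fusion permissiveness, so form new membranes from that stock for each class. The evidence is narrow and may not carry over to your particles and cells, so confirm a smooth membrane and actual fusion before each group arrives.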